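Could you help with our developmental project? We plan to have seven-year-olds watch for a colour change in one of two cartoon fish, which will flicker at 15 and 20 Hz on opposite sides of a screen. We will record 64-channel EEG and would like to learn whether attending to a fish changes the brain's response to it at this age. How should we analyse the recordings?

The customary approach tests the electrodes with the strongest pooled response, but that presumes attention acts at the peak. In adults' scalp current density, with steady 10 Hz left and 12 Hz right lower-field flicker, the peak is contralateral and the attention increase ipsilateral. Your children and faster rates may give another pattern, so leave the location open.

For each fish, subtract every child's unattended evoked power and inter-trial coherence maps from the attended ones. Run a two-tailed cluster-based permutation test over all 64 channels, and plot both conditions alongside their difference.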